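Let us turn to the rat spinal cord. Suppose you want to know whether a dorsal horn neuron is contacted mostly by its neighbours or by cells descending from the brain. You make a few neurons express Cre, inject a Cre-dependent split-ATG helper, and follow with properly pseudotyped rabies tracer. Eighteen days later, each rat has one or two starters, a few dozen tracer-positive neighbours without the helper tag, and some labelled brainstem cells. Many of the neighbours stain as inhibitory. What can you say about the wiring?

It takes far less helper expression to let tracer into a cell than to make that cell stain for the tag. A trace of TVA made without Cre is enough. Some neighbours are therefore infected directly, and they look exactly like inputs. Split-ATG designs do not abolish this, and clean pseudotyping solves a different problem. Such cells apparently have too little glycoprotein to support distant spread, so simply counting everything inflates the local side alone. With one starter, the false cells can be as numerous as the real ones.

The amount in your preparation has to be measured, so first prepare several rats without Cre. Match the virus batches, doses, injection site and sampling, and wait the same eighteen days, because labelling accumulates.

Second, count. Call the local cells in each control B. In each experimental rat, call the local non-starters L and the distant cells D. Check that control brains are unlabelled, and compare how far labelling extends along the cord in both groups.

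Third, calculate (mean L − mean B)/mean D. Resample rats in both groups for an approximate bootstrap interval. Avoid logarithms, since corrected counts can be zero or negative.

Fourth, take the highest control count, Bmax, and calculate (L − Bmax)/D for each rat. If L does not exceed Bmax, keep the animal and call its local labelling indistinguishable from background.

Fifth, test whether the inhibitory cells, numbering C, really dominate. Where L exceeds Bmax, charge all the background to them: (C − Bmax)/(L − Bmax). Imagine 30 inhibitory cells among 40, with a Bmax of 20. Your three quarters becomes one half.

Finally, show raw, control and corrected values, and claim only what survives. Subtraction cannot tell you which cells are connected, another control might exceed your maximum, and the tracer reveals only a small, possibly biased share of inputs.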